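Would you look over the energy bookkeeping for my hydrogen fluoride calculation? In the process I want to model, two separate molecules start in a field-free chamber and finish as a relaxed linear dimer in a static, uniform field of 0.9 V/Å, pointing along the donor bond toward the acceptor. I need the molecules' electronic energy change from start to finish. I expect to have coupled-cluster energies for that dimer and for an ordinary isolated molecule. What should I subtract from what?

Most people would take the dimer's energy in the field and subtract twice the energy of a zero-field monomer, and that is correct for your process.

The same subtraction causes trouble when it is used to state hydrogen-bond strength within a field. Each molecule is stabilized by the field even without a partner, and zero-field references count that as binding. A question about strength therefore needs monomers in the same field as the dimer. Your molecules, however, begin in a field-free chamber, and you want the whole change. Their stabilization on entering the field belongs in your answer.

Optimize the monomer with the field off and the linear dimer at 0.9 V/Å. Use the same method for both, for example CCSD/aug-cc-pVTZ geometries followed by CCSD(T) energies extrapolated to the complete basis set limit. Then calculate:

ΔE = E_dimer(0.9 V/Å) − 2E_monomer(0).

A negative value means the final state lies lower. Enter ΔE in your budget as the total electronic energy change from free molecules outside the field to the dimer inside it.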